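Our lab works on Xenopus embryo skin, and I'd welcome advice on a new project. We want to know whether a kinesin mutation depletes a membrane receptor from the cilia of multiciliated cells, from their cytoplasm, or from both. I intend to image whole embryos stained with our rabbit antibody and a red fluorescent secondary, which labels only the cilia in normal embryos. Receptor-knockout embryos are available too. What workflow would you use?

As it stands, your stain can answer only the ciliary question. Cytoplasm that is blank in normal embryos cannot reveal depletion. It might contain no receptor, or too little to detect. The latter happens with Cdh23 in larval zebrafish hair cells, where bundles label but the cell-body pool appears only after amplification. Whether your receptor behaves similarly is unknown.

Run your present stain beside an amplified one on wild type, using the same primary, with knockout and no-primary controls for each. These conditions work in zebrafish and will need checking in frog:

1. Fix for 48 hours in PBS containing 4% paraformaldehyde, 4% sucrose and 0.15 mM CaCl2. Wash, permeabilize in PBS with 5% Tween-20 for 9 hours, and refix for 20 minutes.
2. Block for at least 2 hours with 10% goat serum and 10% BSA in PBST (PBS, 0.01% Tween-20).
3. Apply primary at 1:500 overnight at 4°C. Give five 30-minute PBST washes, refix for 20 minutes, rinse and reblock.
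4. Apply biotinylated secondary at 1:250 overnight at 4°C, and repeat those washes.
5. Form the avidin-biotin-peroxidase complex by premixing Vectastain Elite A and B, each 1:100 in block, for 20 minutes. Apply for 25 minutes, then give at least four 5-minute washes.
6. Develop for 20 minutes in fluorescent tyramide, 1:50 in prewarmed amplification buffer. Stop with cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20, and wash.

If the controls retain signal, sort out specificity before continuing. If neither method labels the cytoplasm, leave depletion there unanswered. When you reach the kinesin mutants, treat all genotypes identically, score each compartment separately, and don't translate amplified brightness into protein fold changes.

If the two methods reveal matching pools, stay with your red secondary. If only amplification reveals cytoplasmic signal, and that signal falls in the controls, use amplification for the cytoplasmic comparison.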